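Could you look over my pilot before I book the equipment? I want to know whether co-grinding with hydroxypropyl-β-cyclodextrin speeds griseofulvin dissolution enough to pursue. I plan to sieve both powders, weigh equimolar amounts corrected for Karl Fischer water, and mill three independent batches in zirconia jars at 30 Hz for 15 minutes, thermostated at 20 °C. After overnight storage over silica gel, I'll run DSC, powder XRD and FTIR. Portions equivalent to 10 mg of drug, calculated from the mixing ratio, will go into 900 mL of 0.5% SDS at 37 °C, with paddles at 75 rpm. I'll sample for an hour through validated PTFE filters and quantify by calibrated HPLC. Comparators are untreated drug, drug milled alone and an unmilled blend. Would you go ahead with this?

The decision rests on how quickly drug appears in solution, so we should consider what could distort that curve. Dose comes first, because we calculate it from the mixing ratio. Griseofulvin could stick preferentially to the jar, and the cyclodextrin could gain or lose water. However, the mixture is roughly one fifth drug by weight, and intensive milling should distribute it well. Water changes would probably shift the dose by only a few percent, while a substantial loss should show up as a low HPLC plateau. Neither is likely to manufacture a convincing acceleration.

Next we can look at the medium. Ten milligrams in 900 mL gives about 11 mg per litre, comfortably below griseofulvin's solubility in 0.5% SDS, so saturation should not flatten the comparison. SDS competes for the cyclodextrin cavity and wets the untreated drug, which could narrow the advantage. That limits what we can say about complexation or absorption, but all four materials face the same medium, and a useful rate increase should remain visible. Fine particles passing into the samples could imitate dissolution, although the validated filters address that.

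What about the solid itself? Milling can partly amorphize griseofulvin, and it may recrystallize overnight. Temperature control and dry storage limit that risk, and we characterize the powder after storage, so the measurements describe what we actually dissolve. A missing melting peak would not prove inclusion, but our question does not require that proof, and XRD checks crystallinity independently of heating.

Finally, we could credit the cyclodextrin for something grinding does alone. Drug milled alone tests that explanation, while the unmilled blend shows what simply adding the excipient achieves. Together, they separate the effects well enough for a pilot.

I would book the equipment and go ahead as planned. I am fairly confident that the remaining risks are too small to reverse a decision about whether co-grinding gives a worthwhile increase in dissolution rate under these conditions.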